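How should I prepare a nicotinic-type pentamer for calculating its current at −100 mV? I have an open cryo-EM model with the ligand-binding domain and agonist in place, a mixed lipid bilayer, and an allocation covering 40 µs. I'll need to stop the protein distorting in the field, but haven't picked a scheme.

Scarce crossings are the usual fear at that voltage, but 40 µs leaves ample room to extend runs.

Think instead about when you stop the protein moving. Stiffening a model before it has settled traps whatever tight spots it contains, including those far from the region you meant to protect.

Your ligand-binding domain may have just such spots in its lateral entrances. Restrained as deposited, it could underfeed an open pore, producing spurious rectification and an inward current several times too small.

Let those entrances settle first. Ease off the backbone restraints over 20 ns, equilibrate, and run four field-free replicates of about 1 µs, securing the agonist at around 0.25 kcal/mol/Å². Expect to discard roughly the first half, judging by domain RMSDs and entrance radii. Take at least two representative later frames with water-filled pores, and only then restrain the backbone, at 5 kcal/mol/Å² to each frame. Include positive voltages so that you can check both slopes against experiment.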